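Dear student,

Taking something out of an experiment removes everything it does, including things you never meant to test. Its advertised function then gets credit for the whole difference.

Consider the carrier proteins that pass ubiquitin, a small protein tag, to an enzyme. Omit the carrier and tagging stops, apparently proving the handover. Yet with one truncated enzyme, a carrier unable to hold ubiquitin also supports the reaction. How it helps is unknown.

Likewise, malaria researchers test gene-activating domains by attaching them to a DNA-binding protein. A drug releases the assembly from DNA, and the reporter gene dims. But the binding protein can drive that reporter unaided, also for unknown reasons, so even a useless domain may pass. Both cases bear on your project.

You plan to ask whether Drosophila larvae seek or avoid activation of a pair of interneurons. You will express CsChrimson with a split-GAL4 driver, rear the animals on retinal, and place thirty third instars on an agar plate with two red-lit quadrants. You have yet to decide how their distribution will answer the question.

A larva crawling into darkness loses illumination and activation together, just as the omitted carrier takes away presence and chemistry, and the drug removes anchor and domain. Any response to light would be laid at your interneurons' door.

In adults, limited evidence shows that empty split-GAL4 controls can favour red light while empty conventional GAL4 controls don't. This is unexplained, and it means that a zero score can conceal avoidance. For larvae I only suspect an offset, and cannot promise its direction.

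Please measure it before calling zero neutral. Cross both empty hemidrivers, ideally inserted where yours are, to the same effector stock. Match age, retinal and illumination, and alternate control and experimental plates. Score each plate once as (lit − dark)/total. The controls should reveal any offset, and you should claim approach or avoidance only from a reliable difference between the genotypes.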